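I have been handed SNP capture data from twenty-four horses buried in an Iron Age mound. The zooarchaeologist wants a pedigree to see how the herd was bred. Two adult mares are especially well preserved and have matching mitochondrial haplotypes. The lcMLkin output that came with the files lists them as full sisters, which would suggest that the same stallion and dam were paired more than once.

Before assigning any generations, I need to see how sharing runs along the chromosomes of every first-degree pair. These mares could also be dam and daughter. The sister call rests on k0, the estimated fraction with no allele identical by descent, and in human data lcMLkin can inflate it into the sibling cluster even above 500,000 SNPs each. I know of no error rate for either species, so good preservation gives me no excuse to skip looking.

I will sample one allele per horse per site and divide mismatches by overlapping SNPs in 1 Mb windows. Unrelated horses from the mound give my baseline, b, although I must choose them carefully in a managed herd. Dam and daughter should hover at 0.75b throughout. Sisters should have long stretches at b, 0.75b and 0.5b. Averaging over the genome would give 0.75b either way.

Noise could fool me too. For n SNPs and mismatch rate p, the standard error is about sqrt(p(1−p)/n), and I will merge windows until it sits well under 0.25b. Studbook horses of both relationships, thinned to similar coverage, can show me what each profile looks like.

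I also want segments. With humans I would impute individually in GLIMPSE, run ancIBD, and plot number against summed length above 12 cM for all pairs. Here that requires a horse reference panel and genetic map, and I must test the human thresholds on those studbook pairs. I expect nearly complete sharing in very long pieces for a dam and foal, and roughly three quarters, more fragmented, for sisters.

If both checks agree, I will take them over k0. Conflicting or inadequate data mean I write "first degree, type unresolved". Sisters go on one tier. Otherwise I need two, and the daughter should be the mare related to both parental families. Tooth wear in adults cannot tell me who was born first, so direction may stay open.

Last, I will compare the tree with all the other pairwise results and examine runs of homozygosity, because close breeding would shift my expectations.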